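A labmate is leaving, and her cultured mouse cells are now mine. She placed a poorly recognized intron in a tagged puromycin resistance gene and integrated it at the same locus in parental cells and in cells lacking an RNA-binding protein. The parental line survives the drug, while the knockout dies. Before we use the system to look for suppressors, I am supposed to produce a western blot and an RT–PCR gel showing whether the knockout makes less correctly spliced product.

Survival only tells me that the parental cells clear a threshold. A little resistance enzyme may protect them without ever showing on a blot, so her best selection construct could leave both lines looking blank.

I need several intron strengths. I will improve the splice signals in stages and compare both lines with each version, by drug survival, gel and blot, harvesting from cultures without puromycin. I cannot assume that spacings used in yeast transfer to mouse, so measured parental output will guide me.

Her weak version stays for the suppressor selection. For bands, I will take a middle version that is easy to see in parental cells and clearly lower in the knockout, even if both resist the drug. If hers already gives clear parental bands, I can simply keep it.

An efficiently spliced version will run alongside to check detection. Should it work while both test lanes are empty, I will go stronger before doubting her selection. Junction-specific quantitative RT–PCR, normalized to another transcript from the integrated vector, will tie the series together.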